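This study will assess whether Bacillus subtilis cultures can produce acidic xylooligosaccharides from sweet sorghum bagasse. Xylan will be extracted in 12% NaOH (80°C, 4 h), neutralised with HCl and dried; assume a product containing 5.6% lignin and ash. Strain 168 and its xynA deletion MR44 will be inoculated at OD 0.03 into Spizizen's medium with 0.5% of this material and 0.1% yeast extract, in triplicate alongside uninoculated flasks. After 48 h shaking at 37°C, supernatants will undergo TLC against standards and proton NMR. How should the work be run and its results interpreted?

The medium contains 5 g/L of extract, so lignin and ash together contribute only 0.28 g/L. Could that lignin inhibit growth? Even this upper limit is low, with only a fraction present as the more inhibitory small phenolics, and both strains receive the same amount. It should not change the outcome, so the extract can be used as prepared.

Record final OD and compare equal supernatant volumes with the uninoculated flasks, where xylan should stay at the TLC origin. Strain 168 secretes both XynA and XynC and consumes the small neutral products, so it should accumulate short acidic oligomers, chiefly methylglucuronoxylotriose. MR44 retains XynC, which cuts near methylglucuronic acid branches, so it should leave longer ones. In the NMR spectra, the uronic acid anomeric signal near 5.3 ppm and methoxy signal near 3.45 ppm identify the substituent, while the ratio of total to reducing-end xylose estimates chain length.

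New oligomer spots with these signals in all three cultures, absent from uninoculated flasks, will demonstrate acidic xylooligosaccharide production, with shorter products expected from 168 and longer ones from MR44.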